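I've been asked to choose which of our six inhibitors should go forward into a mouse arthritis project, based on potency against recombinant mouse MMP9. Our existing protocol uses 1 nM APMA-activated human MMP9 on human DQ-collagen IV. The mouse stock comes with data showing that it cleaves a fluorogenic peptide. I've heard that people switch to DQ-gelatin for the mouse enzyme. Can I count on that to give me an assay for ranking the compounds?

Yes, active mouse MMP9 cleaves DQ-gelatin, and its inhibitors can be titrated that way. If I kept our collagen IV protocol, I should expect no usable signal at 1 nM even from active mouse enzyme, leaving nothing to inhibit.

I'll use 1 nM activated enzyme with 25 µg/ml gelatin and read at 485/520 nm after 30 minutes. With the uninhibited wells clearly above the no-enzyme blank, percent inhibition is 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. I'll make the shortlist from those dose-response curves.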